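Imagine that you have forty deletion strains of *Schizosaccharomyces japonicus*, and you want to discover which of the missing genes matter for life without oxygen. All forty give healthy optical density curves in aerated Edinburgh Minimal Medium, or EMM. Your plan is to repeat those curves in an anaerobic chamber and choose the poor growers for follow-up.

Before blaming any gene, show that your wild type grows there. It requires no added sterols anaerobically, and in EMM at 37 °C it can roughly keep pace with aerated cells. But EMM hasn't worked in every laboratory, and the reason remains open. So try it in your chamber, at your screening temperature. Give the cells an anaerobic passage in EMM, then measure the next culture, because leftover lipids make the first look deceptively healthy. If growth stops, screen in a tested alternative: yeast extract with supplements, or buffered, supplemented yeast nitrogen base.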